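Why might something functional test negative? An antibody can block a human cell-death protein after incubation on ice, yet need warmth to block the mouse version, which it binds more slowly. Tested only cold, it is mislabelled as specific to humans.

An antibacterial enzyme can fail in Tris buffer and, for unknown reasons, kill in another buffer at the same pH. Its relatives need not share that preference. Both negatives arise because one standard condition falls outside a candidate's range.

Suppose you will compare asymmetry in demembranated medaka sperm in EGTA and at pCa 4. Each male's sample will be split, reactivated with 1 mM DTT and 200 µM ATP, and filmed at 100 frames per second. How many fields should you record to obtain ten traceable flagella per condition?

The count depends on whether one medium suits both halves.

| Case | Shared setting | Liable to be underrated |
|---|---|---|
| Antibody | Ice | Blocking of mouse protein |
| Enzyme | Buffer | Construct preferring another |
| Sperm | ATP | Beating in calcium |

The mechanisms need not match, but you might collect no calcium waveforms, however many fields you film.

In zebrafish, more ATP means faster but fewer beating sperm, and 150–200 µM can leave none at pCa 4. This is unexplained, and medaka may differ, so check. Titrate from 50 through 200 µM in both media, with 50 µM ADP to reduce frequency variation. Use throughout the level giving the most steady beating in calcium, then divide ten by the traceable flagella per field at that level.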